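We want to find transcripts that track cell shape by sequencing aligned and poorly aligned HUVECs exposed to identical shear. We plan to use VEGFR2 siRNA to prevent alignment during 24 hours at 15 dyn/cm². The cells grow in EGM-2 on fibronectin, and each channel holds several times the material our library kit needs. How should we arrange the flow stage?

Low RNA yield is the common worry with flow channels, but you have ample material.

What needs care is your use of a perturbation as a tool for producing a state, with the conditions still unspecified. Removing a protein blocks a behavior only where the cells rely on it, and that reliance can vary with something as mundane as the fluid around them.

Your natural choice would be EBM-2, your growth medium's base, with a little serum. Both groups would then align. Sequencing could still return plenty of differences caused by receptor loss, and you would attribute them to a shape difference that never existed.

Basal medium can decide whether HUVECs need VEGFR2 here. Knockdown suppresses alignment and elongation in M199, whether or not growth supplements are present, and suppresses neither in EBM-2 with 2% serum. A phosphorylation blot wouldn't warn you, since shear activates the receptor in EBM-2 too. The cause is unknown, and the evidence is limited to one laboratory.

Seed at 100,000 cells/cm² and allow 48 hours in EGM-2. Four hours before shear, put every group into M199 with 2% serum and antibiotics. Include Tie-2 knockdown, which impairs alignment in either base, as a positive control, watching for slight detachment in low-serum M199. Stain companion channels for VE-cadherin, measure over 500 cells across at least five fields in each, and confirm the shape difference before making libraries.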